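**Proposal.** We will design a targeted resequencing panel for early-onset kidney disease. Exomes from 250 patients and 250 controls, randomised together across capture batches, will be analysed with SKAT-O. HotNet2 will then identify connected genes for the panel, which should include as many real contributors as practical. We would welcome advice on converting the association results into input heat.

**Review.** Batch artefacts are the customary objection, but randomising patients and controls together answers it.

My concern is that candidates must be shortlisted before the corroborating evidence is seen. A shortlist that requires the hallmark of a strong case sheds the weak but real ones. Protein biochemists meet this when they require partners to pull each other out of an extract, and so reject true subunits that work in only one direction.

With 500 subjects, individual significance would be that excessive demand. Many causal genes will rank well without attaining it, and once omitted from the panel they will never be resequenced.

HotNet2 will not restore them, because it essentially filters the list it receives. Please specify −log p heat for network genes with a false discovery rate (FDR) below 0.5, and zero elsewhere. Fewer than 20 will probably pass, which may prevent a run, so state that you will then use the 20 smallest p-values. Avoid the unstable local FDR inflection method, and do not extend the input to 50 or 100 to fill the panel, since over half the nominations could then be spurious.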